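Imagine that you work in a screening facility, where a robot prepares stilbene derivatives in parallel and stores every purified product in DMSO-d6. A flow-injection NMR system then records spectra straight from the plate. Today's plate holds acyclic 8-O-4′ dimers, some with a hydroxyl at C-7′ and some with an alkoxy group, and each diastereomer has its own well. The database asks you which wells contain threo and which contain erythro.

Each splitting on your screen is an average over the shapes a molecule visits. These dimers can turn about the bond joining C-7′ and C-8′, so different configurations can yield the same average. That is the likely, though unproven, reason both alcohols show roughly 6.4 Hz in DMSO. Apply the familiar rule that a large coupling means threo, and you might label every well threo. The ethers offer no escape, and neither does ROE.

So look at carbon. Match up wells containing the same compound apart from configuration, and acquire them identically. Let HSQC and HMBC tell you which signal is C-7′ and which is C-8′. Where both sit about half a ppm to one ppm further downfield, pencil in threo.

Then take at least one alcohol pair off the plate and into acetone-d6. Your threo candidate's H-8′ doublet should measure about 7.0 Hz, against 5.8 for erythro. This check is only lightly tested, and untested for ethers. If it disagrees, or a well has no partner, leave the label in pencil.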